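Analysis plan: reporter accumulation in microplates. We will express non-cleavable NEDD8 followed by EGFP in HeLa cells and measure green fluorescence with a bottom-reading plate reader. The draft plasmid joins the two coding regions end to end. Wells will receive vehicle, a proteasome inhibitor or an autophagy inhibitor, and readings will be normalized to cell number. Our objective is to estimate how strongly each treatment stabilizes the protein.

Before collecting data, we will amend the plasmid to place an eight-residue spacer between NEDD8 and EGFP. The direct fusion emits very little light in mammalian cells, so a plate reader would understate stabilization and could score an active treatment as inactive.

Support for the spacer is limited to EGFP in one mouse line, so we will qualify it in HeLa cells. Matched wells will receive vehicle or the ubiquitin E1 inhibitor MLN7243 at 10 µM for three hours, then be read and lysed for a GFP blot within the linear range. Brightness will be the treated-minus-vehicle fluorescence divided by the treated-minus-vehicle fusion band intensity, both for equal cell numbers. A known fluorescent, destabilized GFP on the same plate and blot will provide the benchmark.

If our reporter is severalfold dimmer, we will change the spacer or make band intensity the primary outcome. A cycloheximide chase will establish whether it remains short-lived. Any treatment that leaves fluorescence unchanged, particularly autophagy inhibition, will be checked by blot before being reported as negative.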